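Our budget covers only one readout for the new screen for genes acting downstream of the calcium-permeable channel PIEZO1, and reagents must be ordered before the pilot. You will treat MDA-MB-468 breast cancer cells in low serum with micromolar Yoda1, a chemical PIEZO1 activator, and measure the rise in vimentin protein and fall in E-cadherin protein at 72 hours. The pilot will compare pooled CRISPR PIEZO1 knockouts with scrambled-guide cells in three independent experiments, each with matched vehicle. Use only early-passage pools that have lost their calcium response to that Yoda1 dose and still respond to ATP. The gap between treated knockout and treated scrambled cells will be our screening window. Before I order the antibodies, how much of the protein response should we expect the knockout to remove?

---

The knockout can remove only the part of the protein response that passes through PIEZO1, so we need to know what the calcium test tells us about that part. Unedited cells in a pool could preserve some response, but pools with no calcium signal at this dose should contain few of them, and early passage limits their expansion. The retained ATP response shows that the cells can still produce a detectable signal. We can trust the knockout.

Solvent, low serum and three days of changing density could each shift vimentin and E-cadherin. Matched vehicle wells share the solvent, medium and timing, and will also expose baseline differences between pools, so these should not mislead us much.

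That leaves Yoda1 itself, which is still there when its channel is gone. It is a hydrophobic compound that enters membranes, and low serum leaves less albumin to bind it. At micromolar concentration for 72 hours, it has ample opportunity to act on other proteins or stress the cells. The calcium test covers minutes and would miss any such action that does not raise calcium. Meanwhile, MDA-MB-468 cells readily shift towards a mesenchymal state under quite different stimuli, including growth factors and hypoxia, so these markers are not specific to the channel.

PIEZO1 could still contribute, since calcium signalling helps induce vimentin in this line. However, any independent action of Yoda1 will occur in both pools and cancel out of our window. We could see a strong response over vehicle, a perfect knockout and almost no gap to screen.

Our working forecast should be that the knockout removes less than half of the protein response, and possibly almost none, although findings are mixed and other labs have often seen slow Yoda1 effects vanish without PIEZO1. We can be only moderately confident of that, but quite sure that losing the calcium signal does not guarantee losing the protein changes. Since ordering comes first, we should buy only pilot quantities of antibody and hold the remaining budget until the pilot shows a usable gap.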